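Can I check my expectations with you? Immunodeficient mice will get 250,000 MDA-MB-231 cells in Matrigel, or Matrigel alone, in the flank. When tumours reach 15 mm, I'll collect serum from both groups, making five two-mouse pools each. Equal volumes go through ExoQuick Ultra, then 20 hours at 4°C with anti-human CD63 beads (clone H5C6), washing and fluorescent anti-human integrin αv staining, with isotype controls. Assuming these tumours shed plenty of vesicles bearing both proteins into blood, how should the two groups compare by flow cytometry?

Let's follow a tumour vesicle from the blood to the detector. It first has to survive clotting, precipitation and the ExoQuick Ultra clean-up. We will lose some in the clot and some on the column, while clotting adds mouse platelet vesicles. To erase the difference, though, those losses would have to remove nearly all the tumour material. These steps generally recover vesicles with usable surface epitopes, and we are assuming a plentiful supply.

At the beads, our vesicle is heavily outnumbered by mouse vesicles. Could they occupy the capture sites? That would take appreciable recognition of mouse CD63, whereas H5C6 is used as a human-selective antibody. Some mouse material will stick nonspecifically, but to mimic our signal it must survive washing and also bind the anti-human αv antibody. With a human-specific detection clone, we should get little from that route. The Matrigel-only pools measure this background directly, and Matrigel itself is mouse-derived, so it supplies neither human antigen.

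We leave behind tumour vesicles lacking CD63, and those lacking αv stay dark, but we have assumed plenty carry both. We should therefore see clearly higher αv fluorescence, and more positive beads, in the five tumour pools, with the Matrigel-only pools close to their isotype controls. Median fluorescence will preserve differences among tumour pools if the percentages approach the ceiling. We can read that as circulating tumour-derived material bearing human CD63 and αv. It won't show that αv per vesicle has increased, because the controls have no human vesicles to compare.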